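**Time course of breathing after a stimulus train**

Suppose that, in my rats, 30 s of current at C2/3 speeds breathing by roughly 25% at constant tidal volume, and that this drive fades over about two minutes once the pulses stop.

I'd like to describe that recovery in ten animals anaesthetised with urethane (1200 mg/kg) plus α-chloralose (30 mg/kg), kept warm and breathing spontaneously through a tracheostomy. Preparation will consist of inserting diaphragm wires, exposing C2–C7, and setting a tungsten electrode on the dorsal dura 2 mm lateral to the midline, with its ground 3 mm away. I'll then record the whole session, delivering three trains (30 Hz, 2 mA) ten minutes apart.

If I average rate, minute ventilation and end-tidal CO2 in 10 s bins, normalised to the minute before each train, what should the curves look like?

I first wonder whether the electrode could alter breathing by pressing on such a small cord. It stays in place throughout, though, so steady pressure is already in each baseline. To imitate the response, pressure would have to change with every train and outlast it by minutes, which is unlikely with a lightly seated electrode, even if the neck muscles twitch.

I also consider that capnography was developed for large, slow breaths. A rat's small, rapid breaths can blunt the end-tidal plateau, so faster breathing could exaggerate the fall in CO2. With a low-dead-space rodent analyser and a preserved plateau, I expect that error to be small and the shape unaffected.

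I would therefore expect rate and minute ventilation to rise together to about 1.25 during the train, then decline towards 1.0 over roughly two minutes. End-tidal CO2 should form a shallower, delayed dip. A sustained 25% increase would eventually bring it to about 0.8, but body CO2 stores buffer a brief one, so I roughly estimate a minimum of 0.90–0.95 near or just after the train's end. It should recover a little later than rate, which may undershoot slightly. Ten minutes should allow full recovery between trains.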